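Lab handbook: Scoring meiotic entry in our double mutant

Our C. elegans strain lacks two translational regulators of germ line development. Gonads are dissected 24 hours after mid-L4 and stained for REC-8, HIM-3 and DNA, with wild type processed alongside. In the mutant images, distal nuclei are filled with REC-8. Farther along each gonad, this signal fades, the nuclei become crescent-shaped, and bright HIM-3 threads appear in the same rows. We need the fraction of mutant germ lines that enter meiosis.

Score this strain with the usual REC-8, HIM-3 and DAPI stain.

That stain misleads when a genotype loses its HIM-3 signal while still entering meiosis, as gld-1 gls-1 does. Entry must then be confirmed with an independent marker, phosphorylated SUN-1. In our strain, HIM-3 appears just where REC-8 falls and crescents form. All three readouts agree, so no extra meiotic marker is needed.

1. Confirm that each batch was dissected about 24 hours after mid-L4. Germ line organization changes with age, so comparisons require matched animals.

2. Inspect the wild-type slide first. Distal nucleoplasmic REC-8 followed by chromosomal HIM-3 shows that both antibodies worked. If a mutant preparation stains poorly overall, check penetration with a germ cell antigen such as GLH-2.

3. Use gld-3 nos-3 as the negative control. Avoid gld-2 gld-1, because its germ lines often show some entry.

4. Scan each gonad from the distal tip to the point where nucleoplasmic REC-8 drops strongly and crescents appear. Some REC-8 will remain, because it is also a component of meiotic chromosomes.

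5. Score the germ line as positive when nuclei beyond that point carry HIM-3. Do not require pachytene nuclei or gametes, since cells can enter meiosis and later abandon it.

6. Score it as negative when nucleoplasmic REC-8 persists throughout and both crescents and HIM-3 are absent. Requiring all three keeps the call from resting on one antibody.

7. Report positive germ lines divided by all germ lines scored, and list the markers for each genotype. Describe the result as meiotic entry, because this score does not establish normal axis assembly or completed meiosis.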